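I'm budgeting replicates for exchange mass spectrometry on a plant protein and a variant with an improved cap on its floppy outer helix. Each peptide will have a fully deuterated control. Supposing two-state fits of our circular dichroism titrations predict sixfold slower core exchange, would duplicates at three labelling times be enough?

Most people would ask about back-exchange, but your deuterated controls account for that. Your budget, though, rests on an untested count of states, and a fit pays for a false premise by moving whatever can move. Plant virologists who assume two reporter colours contribute equally, when they don't, undercount the genomes founding an infection.

If your outer helix melts separately, the movable quantity is the stability gain. Improving the cap could inflate it, leaving you with too few replicates and a false "no effect".

In insulin, securing a labile helix can make circular dichroism greatly exaggerate the global gain, probably because transitions overlap. Suspect the same here, and check with a pilot on a shared schedule, dense from a quarter to three parent half-lives, with a few late points. Choose enough replicates for 5% precision in rates, which should resolve 1.3-fold slowing. Include short labelling times for peptides around the cap, where a bigger difference is likelier.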